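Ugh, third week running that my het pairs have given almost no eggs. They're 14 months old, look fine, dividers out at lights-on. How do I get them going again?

My best bet is that they're slowing with age and need conditioning. At 14 months zebrafish are past their peak, but most will still breed. Rest them for two weeks at about five fish per litre, with two or three feeds a day, including live brine shrimp. Then set up the roundest females in the late afternoon, two per male, with a plastic plant and the insert tilted to make a shallow end. Give them fresh system water when you pull the dividers, and leave them alone for two hours.

Meanwhile, ask whether other people's fish are laying. If the whole room is down, or yours stopped abruptly, suspect the environment. Check that the timer really gives 14 hours light and 10 dark, with nothing glowing overnight. Look for recent changes in food, pH or conductivity, and measure the crossing tanks in the morning, since they can cool well below the 26 to 28 °C you want.

The quickest way to find who's at fault is to cross a few hets of each sex to young, proven wild types, alongside a wild-type pair. If only your females fail, thin ones need more food, while swollen ones may be egg-bound and can be gently stripped under tricaine by someone experienced. If the males don't chase, swap in others. If both sexes perform with young partners, reshuffle your pairs or spawn the hets in groups of five or six. Once they're laying, cross them every week or two, as long gaps encourage egg retention.

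Whatever happens, raise the next generation from the first decent clutch, including those outcrosses. Half the outcross offspring will be carriers, and they'll be breeding in about three months. If you still have nothing in a month, ask your facility for IVF with het sperm and wild-type eggs, and freeze some sperm at the same time.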